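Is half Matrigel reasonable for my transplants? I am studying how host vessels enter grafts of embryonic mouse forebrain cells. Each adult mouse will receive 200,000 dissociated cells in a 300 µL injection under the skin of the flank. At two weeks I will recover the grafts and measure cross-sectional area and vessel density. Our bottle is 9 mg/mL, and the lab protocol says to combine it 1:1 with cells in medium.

Yes, follow your protocol. Equal volumes give 4.5 mg/mL, which clears the usual guideline of 3-4 mg/mL for a firm gel.

There is a setting where I would advise much less. When fetal cells fill a small hole in the cortex at around 500,000 per microliter, one part Matrigel in five total can set adequately, and extra matrix can produce uneven grafts that meet the host poorly. The surrounding tissue and packed cells may be holding things together. Even there, reports are mixed and people should test their own dilutions.

You are injecting fewer than 700 cells per microliter beneath loose skin. There is no close-fitting cavity and hardly any cell mass, so recovering a plug depends on the gel itself. A thin mix would risk spreading before it set.

For each dose, combine 150 µL of Matrigel with 150 µL of cell suspension on ice. Use a chilled syringe, inject slowly, and pause before withdrawing the needle. Keep the lot constant across groups, and confirm in your first animals that you recover discrete plugs.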